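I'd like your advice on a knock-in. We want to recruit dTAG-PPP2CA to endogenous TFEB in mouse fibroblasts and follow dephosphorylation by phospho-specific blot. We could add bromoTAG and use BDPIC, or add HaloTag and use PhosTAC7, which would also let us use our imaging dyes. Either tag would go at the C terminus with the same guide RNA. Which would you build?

You are treating two connectors as interchangeable because they summon the same enzyme. But the attachment can have its own effect on a target, including reducing its amount, and proximity doesn't guarantee a reaction. Here, a bridge that removed TFEB would dim your phospho-band and look successful, leaving you with months invested in the wrong line.

I would build the bromoTAG version. In human U2OS cells, the chloroalkanes PhosTAC7 and HDPIC deplete TFEB-Halo as the dose rises, with no mobility shift, whereas non-covalent BDPIC lets the same phosphatase dephosphorylate bromoTAG-fused TFEB quickly. Covalent labelling might destabilise the Halo fusion, though that is unproven. PhosTAC7 reportedly works in other arrangements, so each target needs testing, and your mouse protein is no exception.

Before editing, express the fusion alongside matched amounts of active phosphatase, its H118Q mutant or dTAG alone. Run a two-hour BDPIC series that includes 100 nM, measuring total TFEB as well as phosphorylation. Proceed if a shift or reduced phospho-to-total ratio depends on both BDPIC and active enzyme. Then repeat in the knock-in, where the shift may be smaller.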